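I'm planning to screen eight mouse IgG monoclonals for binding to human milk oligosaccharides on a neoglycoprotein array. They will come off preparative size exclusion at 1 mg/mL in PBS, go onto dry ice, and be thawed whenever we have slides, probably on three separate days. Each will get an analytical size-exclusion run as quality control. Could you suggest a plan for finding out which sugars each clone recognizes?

Those three thaws in plain PBS matter most. Freezing IgG this way can create selective-looking false signals that grow with every cycle, even while size-exclusion traces look normal. Reserve some of each clone unfrozen. Before freezing the rest, mix four volumes with one of 1 M trehalose, giving 0.2 M trehalose and 0.8 mg/mL IgG, and store single-use aliquots at −80 °C. Array these beside the unfrozen portions, watching the artifact-prone spots, dinitrophenylated BSA and the α2-8, α2-4-linked Kdo trisaccharide. Assign specificities from the signals that both portions share.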